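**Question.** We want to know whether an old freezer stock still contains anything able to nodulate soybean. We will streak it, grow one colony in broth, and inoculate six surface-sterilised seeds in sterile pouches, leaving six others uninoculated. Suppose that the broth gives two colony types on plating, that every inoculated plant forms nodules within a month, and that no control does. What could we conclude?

**Model answer.** Two forms arising from one colony raise the possibility that a group has been handled as an individual. Different nodule bacteria can stay together on a streak plate, probably in clumps, and a companion that cannot nodulate may even enter a nodule with one that can. This misleads us when we attribute the culture's behaviour to a single strain, or call that strain dimorphic.

The question here makes no such attribution. The broth may well be mixed, but any partners in the founding colony came from the stock. Whether one or both can nodulate, the stock contains a living nodulator, and the bare controls argue against a source in the seeds or pouches. Run the test as planned and, given that result, answer yes.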